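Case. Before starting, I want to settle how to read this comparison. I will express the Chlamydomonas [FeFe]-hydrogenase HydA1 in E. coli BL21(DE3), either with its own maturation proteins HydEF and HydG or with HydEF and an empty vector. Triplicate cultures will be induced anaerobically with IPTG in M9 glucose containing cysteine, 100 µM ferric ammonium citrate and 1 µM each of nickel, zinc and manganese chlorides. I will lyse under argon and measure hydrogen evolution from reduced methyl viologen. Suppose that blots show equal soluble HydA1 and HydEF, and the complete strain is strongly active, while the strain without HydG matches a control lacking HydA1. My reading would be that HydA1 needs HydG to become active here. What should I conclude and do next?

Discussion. HydA1 leaves the ribosome in both strains and receives its ordinary iron-sulfur cluster from the host. To make hydrogen it also needs the diiron subcluster. From established biochemistry, HydG splits tyrosine to provide the carbon monoxide and cyanide ligands on an iron precursor, which HydE processes and HydF assembles and delivers. Without HydG, you would expect soluble but inactive protein, which is what you describe.

Could the medium produce that difference for another reason? A shortage of iron or cysteine, or the wrong metal entering a cluster, could inactivate HydA1. But iron is in hundredfold excess over each added trace metal, and the complete strain matures the enzyme in the same medium. Omitting HydG should, if anything, ease the demand on cluster assembly. Its absence might instead destabilize the other proteins, but your blots show equal soluble HydA1 and HydEF.

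At lysis, oxygen could destroy any mature enzyme. It would have to strike all three cultures lacking HydG while sparing the complete ones handled the same way under argon, which is implausible.

The lysate also brings along any host nickel-iron hydrogenases, and methyl viologen can feed those too, so the added nickel deserves a thought. However, BL21(DE3) is known to have very little of this activity, and your control lacking HydA1 measures whatever remains. The host's own maturation machinery might conceivably lend ligands to HydA1, but useful lending would raise activity above that control, and you see none.

None of these alternatives survives, so with those results I would be confident in your reading. HydA1 needs HydG to acquire detectable activity in this strain and medium, and HydEF with the host's machinery is insufficient. Your word "here" already sets the right limit, since the comparison does not establish a requirement under every condition or identify the chemical step that fails.

Run the experiment as designed, report the three sets of rates with the assay's detection limit, and draw that conclusion if they come out as you suppose. It needs no additional control.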